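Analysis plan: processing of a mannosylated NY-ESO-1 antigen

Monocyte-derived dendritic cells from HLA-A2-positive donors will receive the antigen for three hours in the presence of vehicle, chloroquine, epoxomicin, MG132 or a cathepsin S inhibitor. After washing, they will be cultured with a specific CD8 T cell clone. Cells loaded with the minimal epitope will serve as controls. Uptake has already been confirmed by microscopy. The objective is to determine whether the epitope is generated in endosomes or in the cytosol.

**Conditions.** Final concentrations will be 25 µM chloroquine, 0.25 µM epoxomicin, 10 µM MG132 and 5 µM cathepsin S inhibitor, present from 30 minutes before the pulse until its end. The entire panel will run with and without 100 ng/ml LPS added alongside antigen, because TLR4 signaling can make the same antigen proteasome-dependent. That behavior is untested for this construct. Overnight prestimulation will be avoided because it can sharply reduce uptake receptors such as DC-SIGN.

**Prerequisite for interpretation.** Surface HLA-A2 and viability will be measured for every drug at the assay's dose, duration and activation state. For each donor, we will calculate:

HLA-A2 retention = (drug fluorescence − background) / (vehicle fluorescence − background).

Chloroquine can lower HLA-A2 while leaving the epitope control intact, probably because excess peptide saturates the T cells. The evidence for this loss is limited, so our own staining will decide whether it applies.

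**Peptide control.** The epitope will be diluted until its response matches the antigen's, and drug will be compared with vehicle at that concentration. This supplements the staining.

**Readouts.** CD107a/b will be scored after 45 minutes of coculture, to limit recovery from reversible inhibitors. Overnight interferon-γ will also be measured, as it can reveal LPS enhancement that the short assay misses.

**Decision rules.** These apply separately to each activation state.

1. If HLA-A2 falls or staining is missing, inhibition will be reported as drug sensitivity, with impaired processing inseparable from reduced MHC-I availability. Agreement among donors will not alter this rule, which also covers any substitute such as bafilomycin.
2. Only drugs preserving HLA-A2 and viability will inform route assignment.
3. Inhibition by both proteasome inhibitors will support cytosolic processing, subject to confirmation by TAP blockade.
4. Inhibition by chloroquine or the cathepsin S inhibitor, with HLA-A2 and diluted-epitope responses preserved, will support an endosomal contribution.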